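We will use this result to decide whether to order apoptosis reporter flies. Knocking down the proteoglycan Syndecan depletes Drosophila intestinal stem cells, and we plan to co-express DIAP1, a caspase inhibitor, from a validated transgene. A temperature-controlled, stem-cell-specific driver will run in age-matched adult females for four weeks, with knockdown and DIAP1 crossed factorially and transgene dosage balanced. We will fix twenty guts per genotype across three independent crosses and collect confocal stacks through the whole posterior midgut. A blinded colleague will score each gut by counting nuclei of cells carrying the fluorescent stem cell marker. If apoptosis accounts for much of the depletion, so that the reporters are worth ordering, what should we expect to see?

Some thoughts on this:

If Syndecan-depleted stem cells mostly die by apoptosis, blocking caspases should keep many of them in the epithelium, where they can be counted. Could counts rise for another reason? Adding a second driven transgene can dilute the driver's activity and weaken knockdown, imitating rescue. Here transgene dosage is balanced, so that explanation has little force.

Might DIAP1 increase stem cell numbers on its own? Over four warm weeks, ageing guts can accumulate progenitors, and preventing normal cell death might add more. But the flies are age-matched, and the factorial design includes DIAP1 without knockdown. I can therefore compare the proportional loss caused by knockdown with and without DIAP1, which separates rescue from a general increase.

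Could protected cells linger and drive their neighbours to divide? That is a concern with p35, which blocks effector caspases while leaving the initiator Dronc free to promote growth signals. DIAP1 inhibits Dronc too, so this is much less likely. The transgene is also validated, making a lack of rescue reasonably informative.

Would the counting treat the genotypes unequally? Knockdown might change cell shape, position or gut size, which could distort counts from one field or focal plane. Counting nuclei in stacks through the whole posterior midgut avoids most of that, and blinding limits scorer bias. Cells that differentiate and lose the marker, or leave the epithelium alive, are real losses from the stem cell pool that DIAP1 should largely fail to prevent. Twenty guts per genotype across three crosses should reveal a large rescue, which is what this purchase depends on.

If apoptosis explains much of the depletion, I expect knockdown alone to give low counts and knockdown with DIAP1 to recover substantially towards the DIAP1-only level, consistently across crosses. That would justify ordering the reporters, whereas a similar proportional loss with and without DIAP1 would argue against it. I am fairly confident that the experiment can distinguish these outcomes, and I would run it as designed.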